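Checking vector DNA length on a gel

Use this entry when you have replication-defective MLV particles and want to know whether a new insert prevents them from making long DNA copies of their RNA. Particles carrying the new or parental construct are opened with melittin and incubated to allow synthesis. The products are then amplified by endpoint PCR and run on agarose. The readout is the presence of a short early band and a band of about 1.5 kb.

A rushed run with just dNTPs and IP6 in the buffer could blame the insert for a missing long band that even the parental vector would barely produce.

1. Treat both preparations with DNase, then inactivate it, because plasmid gives false bands.
2. Supply neutralized ATP at 6.7 mM final, because long products depend on millimolar ribonucleotide. CTP can replace it at equal concentration. Do not substitute GTP, UTP or additional IP6, which protect cores without making them fully productive.
3. Complete the reaction to 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP and 80 µM dTTP. Include 6.25 µg/mL melittin to admit nucleotides and 40 µM IP6 to support the capsid.
4. Hold at 37 °C for 10 hours, since some products decline later. Column-purify, amplify and run the gel.
5. Include parental lanes with and without ATP, since this requirement is documented for only one buffer system. Suspect the insert only when the supplemented parent gives a clear long band and the supplemented new construct does not.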